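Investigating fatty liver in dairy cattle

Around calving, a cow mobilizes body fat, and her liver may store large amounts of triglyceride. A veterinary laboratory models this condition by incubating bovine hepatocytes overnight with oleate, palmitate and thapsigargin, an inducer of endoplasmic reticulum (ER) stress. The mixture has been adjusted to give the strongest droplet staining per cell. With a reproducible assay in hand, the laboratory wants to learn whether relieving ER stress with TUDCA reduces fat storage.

The palmitate dose that stains best can hide TUDCA's effect entirely, partly because much of that lipid accumulates without thapsigargin. Therefore, hold oleate at 25 µM and test 0, 50, 100 and 200 µM palmitate. At every dose, measure lipid with fatty acids alone (F), with thapsigargin added (S), and with TUDCA pretreatment as well (R). The stressor's share is (S − F)/S, and the fraction of it rescued is (S − R)/(S − F). Judge rescue at the lowest load where S clearly exceeds F, which a pilot must establish for bovine cells.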